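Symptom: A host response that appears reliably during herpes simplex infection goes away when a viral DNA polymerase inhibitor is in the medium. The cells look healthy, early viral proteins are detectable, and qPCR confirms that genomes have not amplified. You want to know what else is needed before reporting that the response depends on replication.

Most people reach for a polymerase-null virus, but it lowers total viral RNA just as the drug does, possibly removing the stimulus. Include an ICP4 mutant, which transcribes heavily without replicating. For each condition, check that rRNA is steady, spike equal amounts of total RNA before ribosomal depletion, and compare viral reads per million spike-in reads. If the mutant triggers the response, confirmed by a second assay and flat genome qPCR, replication is not strictly required. Negative results remain confounded unless some nonreplicating infection makes as much viral RNA as an inducing one.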